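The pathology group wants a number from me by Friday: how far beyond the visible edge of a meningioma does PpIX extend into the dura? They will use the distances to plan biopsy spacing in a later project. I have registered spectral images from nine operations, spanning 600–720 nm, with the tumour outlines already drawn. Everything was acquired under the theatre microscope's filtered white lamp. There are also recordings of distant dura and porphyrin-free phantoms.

The distance ends wherever the signal fades from detection, so it depends on my weakest pixels. I have to get their baseline right before measuring anything.

This lamp can send red light through its filter, and shiny dura will reflect it. That rising component may beat the falling autofluorescence. If I insist on a non-increasing baseline, the misfit widens my error bars and likely lowers the amplitudes. Both would pull the boundary inward.

I'll solve for nonnegative PpIX and photoproduct weights alongside b₀ + b₁(λ − 660)/60, with the offset and slope completely free. The PpIX variance comes from the corresponding diagonal entry of s²(AᵀA)⁻¹, where A holds the model columns and s² is residual variance. Pixels count when the amplitude exceeds its 99.99% confidence half-width. Then I can measure outward from the outlines.

The inward bias is my inference, so I'll add a known fading signal to blank spectra and see where the boundary lands, checking blank residuals too. My report will flag bloody stretches as less sensitive and explain that detectable PpIX does not establish histological invasion.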